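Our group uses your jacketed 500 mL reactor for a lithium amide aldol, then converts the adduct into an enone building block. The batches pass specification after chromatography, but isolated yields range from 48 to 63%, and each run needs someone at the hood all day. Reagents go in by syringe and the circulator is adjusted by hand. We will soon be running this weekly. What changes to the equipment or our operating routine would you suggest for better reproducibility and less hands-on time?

I would automate temperature control and dosing first, since both affect yield and tie you to the hood.

1. Use a programmable circulator controlled by an internal Pt100 probe, and log every run.
2. Dose by syringe or metering pump, initially over 20 to 30 minutes, pausing automatically if the batch warms by 3 °C or stirring stops.
3. Titrate the butyllithium weekly, keep THF below 50 ppm water, and check the aldehyde's purity.
4. Standardize stirring and hold times, and quench cold to limit retro-aldol reaction.
5. Assay the crude adduct and enone by quantitative NMR for three runs to locate the losses. If they arise during chromatography, develop a fixed, automated flash method. If poor runs contain more Z enone and you use LiTMP on an ethyl ketone, cap enolization at −50 °C, since warming can lower the final E/Z ratio.

Rehearse the program with solvent alone, and keep someone present for butyllithium transfers and the quench.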